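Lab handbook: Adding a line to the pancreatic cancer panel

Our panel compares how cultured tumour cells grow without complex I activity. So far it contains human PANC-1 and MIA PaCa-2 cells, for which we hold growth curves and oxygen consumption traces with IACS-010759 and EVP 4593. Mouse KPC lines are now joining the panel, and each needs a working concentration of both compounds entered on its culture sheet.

1. Titrate both compounds afresh, because inherited doses may leave complex I active. Bracket 1–5 µM for IACS-010759 and 100–200 nM for EVP 4593. Requirements can shift severalfold for the former and less for the latter, although these guides rest on few lines.
2. Record oxygen consumption at baseline and after inhibitor, oligomycin, pretitrated FCCP, and rotenone/antimycin A. Uncoupling exposes capacity that basal rates and growth curves miss.
3. Calculate (treated FCCP rate − treated rotenone/antimycin rate) / (vehicle FCCP rate − vehicle rotenone/antimycin rate). Enter the lowest concentration giving nearly zero, since extra drug only adds off-target risk.
4. Check solubility, because 0.1% DMSO requires a thousandfold stock.
5. Treat parental and matched NDUFS3 knockout cells for 72 hours, supplying pyruvate and uridine so that knockouts can grow. For each, percentage inhibition is 100 × (1 − treated fold growth / vehicle fold growth). Reject doses that inhibit knockouts, however modest the concentration seems.
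6. Confirm the site of action in permeabilized cells. ATP synthesis should fail on pyruvate/malate and continue on succinate.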